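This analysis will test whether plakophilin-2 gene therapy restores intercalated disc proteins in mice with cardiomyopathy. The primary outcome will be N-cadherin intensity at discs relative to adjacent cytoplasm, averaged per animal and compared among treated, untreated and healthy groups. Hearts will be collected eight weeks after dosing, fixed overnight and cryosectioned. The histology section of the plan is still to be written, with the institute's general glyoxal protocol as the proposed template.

All hearts will be perfused and fixed overnight at 4 °C in glyoxal free of acetic acid and ethanol, prepared as 7.5 mL of 40% stock in 92.5 mL of PBS. General protocols often inherit acid from brain or cell work. In mouse heart fixed this long, 0.8% acid diminishes N-cadherin signal-to-noise severalfold for at least one antibody, while several other markers decline less. Such a loss could obscure partial rescue, and rescaling the images would not recover it. The treatment effect will therefore be estimated from hearts fixed in plain 3% glyoxal.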